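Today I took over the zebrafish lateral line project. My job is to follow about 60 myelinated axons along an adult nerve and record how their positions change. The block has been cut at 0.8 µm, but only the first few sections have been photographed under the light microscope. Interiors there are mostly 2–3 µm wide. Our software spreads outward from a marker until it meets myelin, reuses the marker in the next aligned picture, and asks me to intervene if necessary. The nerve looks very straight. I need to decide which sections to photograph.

A thin axon's interior covers only a few pixels, so even a slight wiggle, change of outline or alignment error can leave the next marker outside it. The nerve's straight appearance does not protect me from that. Nor would calculating drift from its tilt, since I would be assuming that each axon is a regular tube.

What matters for my workload is axons × pictures × interventions per axon per picture. For interiors under about 4 µm, omitting sections raises the last term faster than it lowers the middle one. I should expect about a third more interventions from using every second section, and nearly half more from every third.

So I will plan to photograph and trace them all, in grayscale, with about ten pixels across an axon. Those penalties are only rough expectations for fish tissue and our software. Before considering any shortcut, I will run one short length at all three spacings with the same axons, including a fair share of the thinnest, and compare interventions summed over that length.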